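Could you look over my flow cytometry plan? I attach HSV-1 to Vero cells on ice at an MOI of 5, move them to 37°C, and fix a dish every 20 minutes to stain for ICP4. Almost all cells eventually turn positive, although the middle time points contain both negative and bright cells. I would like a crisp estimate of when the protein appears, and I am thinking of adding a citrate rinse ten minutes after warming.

Cells whose nuclei receive HSV-1 genomes together still begin expressing them at quite different times. Your rinse acts before that variation arises, so it is unlikely to sharpen the histograms.

The strongest remedy is to take the cold-bound cells straight to 39°C and keep them there until fixation. Also raise the MOI to about 20, which helps timing even though your cells already all become infected. Include equally heated mocks. This advice rests largely on a reporter with a heat-responsive promoter, so check that your ICP4-positive fraction climbs more steeply at 39°C than at 37°C.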